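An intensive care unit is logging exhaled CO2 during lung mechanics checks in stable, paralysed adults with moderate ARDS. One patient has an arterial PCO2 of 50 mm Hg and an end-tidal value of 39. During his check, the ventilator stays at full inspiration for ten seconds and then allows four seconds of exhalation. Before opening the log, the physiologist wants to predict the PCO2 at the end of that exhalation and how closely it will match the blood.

Begin with how an ordinary reading arises. If a fraction f of end-tidal gas comes from poorly perfused units, then

PETCO2 = (1 − f) × Pperfused + f × Ppoor.

Setting Pperfused = 50 and Ppoor = 0 gives f = 0.22. Freezing f and Ppoor, while letting perfused units reach an assumed venous value of 56, predicts about 44 after the pause.

However, those terms need not stay fixed. Ten seconds of mixing probably raises Ppoor, while reopened units and slowly emptying, CO2-rich units reduce f. As dilution fades, the reading approaches Pperfused, which now exceeds arterial PCO2.

This argument gives the direction. The size is empirical:

First post-hold reading ≈ PaCO2 + 1 to 2 mm Hg, with an SD of about 3.

Predict 51–52, give or take 6 or 7. Conversely, to estimate PaCO2, hold for 10 seconds, allow a passive 4-second expiration, and use its final plateau value without scaling for dead space. Support is limited and does not extend to severe ARDS, so verify against blood drawn just before the hold.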